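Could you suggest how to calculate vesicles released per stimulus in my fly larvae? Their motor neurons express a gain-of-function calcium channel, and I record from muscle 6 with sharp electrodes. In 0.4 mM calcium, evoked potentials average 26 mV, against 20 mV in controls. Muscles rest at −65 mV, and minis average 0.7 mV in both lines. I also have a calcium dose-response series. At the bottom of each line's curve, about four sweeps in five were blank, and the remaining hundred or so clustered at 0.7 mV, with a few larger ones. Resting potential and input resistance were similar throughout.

Your minis are the same size as the smallest evoked responses. When four stimuli in five release nothing, about 90% of the successes should be single vesicles, so that cluster at 0.7 mV independently tells you what one vesicle produces.

This matters because some hyperexcitable terminals give enlarged minis, probably by releasing several vesicles at once. The enlargement can survive tetrodotoxin or calcium removal, and quantal size must then come from the first peak of evoked amplitudes in low calcium. Your minis already agree with that peak in both lines, so use the ordinary ratio.

1. For each muscle, average the evoked potentials in 0.4 mM calcium to obtain V, measuring from the baseline just before the stimulus. Make sure that both motor axons were recruited consistently.
2. Average the minis from the same muscle to obtain q, using identical detection settings for both lines.
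3. Calculate the driving force, D, as the reversal potential minus the resting potential. Taking reversal as roughly 0 mV gives 65 mV here.
4. Calculate quantal content as m = V/[q(1 − V/D)]. The factor 1 − V/D approximately corrects for nonlinear summation, which is substantial for responses this large.
5. Compare the resulting values between lines, allowing for muscles that came from the same larva. Report V and q alongside m.

Your group means give 26/[0.7 × (1 − 26/65)], or about 62 vesicles, for the mutant. The same calculation gives about 41 for controls. Use the individual muscle values for your statistics, and state the reversal potential you assumed. You need no further recordings or blockers to answer this question.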